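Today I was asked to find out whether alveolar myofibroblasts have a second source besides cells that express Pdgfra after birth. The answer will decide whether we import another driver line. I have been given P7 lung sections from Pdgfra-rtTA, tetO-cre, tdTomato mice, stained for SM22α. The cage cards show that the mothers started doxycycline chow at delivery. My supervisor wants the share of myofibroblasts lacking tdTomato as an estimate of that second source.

I cannot assign unlabeled cells another origin until I trust the induction. These pups got doxycycline only through milk, probably too little, so missed cells could mimic a second source. I will inject new pups intraperitoneally with 100 mg/kg doxycycline at P0, then keep their mother on 625 mg/kg chow through P7. Because the evidence for injection is thin, I will compare the labeled fraction of PDGFRα-positive cells between old and new lungs. Only if coverage is high will unlabeled myofibroblasts argue for importing another line.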